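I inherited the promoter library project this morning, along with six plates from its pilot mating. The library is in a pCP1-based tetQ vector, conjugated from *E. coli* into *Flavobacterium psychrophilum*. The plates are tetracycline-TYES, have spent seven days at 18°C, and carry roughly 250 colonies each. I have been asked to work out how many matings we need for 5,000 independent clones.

If I simply scaled up, I could bank a library containing no plasmids. On this agar, hundreds of ordinary recipients can emerge by days 6–7, even after mating with a plasmid-free donor, so my count cannot establish transfer. I'll swap the tetQ coding sequence for aac(6′)-aph(2″) and repeat the pilot on 10 µg/mL gentamicin, beside a matched plasmid-free mating. I expect transconjugants in 3–4 days and an empty control, though evidence from one strain needs checking in ours. I'll size the job after restreaking colonies and recovering plasmid from them.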